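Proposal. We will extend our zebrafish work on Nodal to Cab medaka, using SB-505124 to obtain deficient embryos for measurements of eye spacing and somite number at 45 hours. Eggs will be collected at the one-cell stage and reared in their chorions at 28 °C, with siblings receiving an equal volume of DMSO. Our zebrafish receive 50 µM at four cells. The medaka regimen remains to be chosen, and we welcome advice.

Review. Many readers would ask whether the solvent itself deforms embryos, but your matched siblings will reveal that.

I am more interested in the open regimen, because the only precedent you cite belongs to another species. In such transfers people usually adjust the dose and keep the start, reasoning that the earliest block must be the most complete. Yet the period in which an embryo survives treatment may differ too, and a titration conducted wholly outside it can miss a perfectly good method.

Having one-cell eggs in hand will tempt you to start during cleavage. Medaka given this compound before the blastula stage, however, are reported to disintegrate. Nothing in your zebrafish work would predict this, and its cause is unknown. You could be left with nothing to measure and conclude that the inhibitor is unsuitable for medaka.

Please specify a blastula start. Rear the eggs without drug for roughly 6–8 hours, select stages 10–11 by morphology, and treat before gastrulation. Use 7.5 µM, or 0.75 µL of 10 mM stock per mL, and leave it in. The chorion does not call for more. Expect intact embryos with somite loss, severe central nervous system defects and frequent cyclopia. This is a working condition from one laboratory, so record survival and phenotype separately. If treated embryos fall apart, recheck their stage at dosing. If defects are weak, adjust the concentration while keeping the blastula start.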